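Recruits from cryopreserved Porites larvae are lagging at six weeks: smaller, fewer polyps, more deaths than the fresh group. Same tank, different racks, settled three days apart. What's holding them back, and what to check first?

My best bet is lingering injury from cryopreservation. Larvae can settle despite losing cells, lipid reserves and symbionts, leaving them little to grow on. Porites larvae inherit their symbionts, which may survive freezing less well than the host. However, rack and treatment are confounded, so check the racks first.

Measure light at tile height, compare flow, and look for sediment, algae and grazing damage. A poor rack can produce all your symptoms. Whatever you find, clean the tiles, intermix both groups across the racks and rotate them weekly, shading any that move into brighter light.

Next, compare colour under a dissecting microscope, and dark-adapted Fv/Fm if you have a fluorometer. Pale recruits or low readings suggest symbiont trouble, so keep light modest, around 50 to 100 µmol photons/m²/s. Small but well-coloured recruits suggest depleted reserves. Either way, offer rotifers two or three times weekly.

Three days could explain a small size gap, but hardly the extra deaths. Compare photographs at equal days after settlement, excluding fused recruits, which inflate size and polyp counts. If the larvae were vitrified, check whether they started smaller, using any images from before or just after settlement. Vitrified coral larvae can apparently break into pieces that look and swim like small whole larvae, though whether these settle is uncertain.

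Follow individuals for three weeks. If relative growth evens out, the cause was position, starting size or a temporary setback. If it still lags, suspect lasting injury and allow a longer nursery period. Next time, randomise tiles and include a cryoprotectant-only group to separate toxicity from freezing damage.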